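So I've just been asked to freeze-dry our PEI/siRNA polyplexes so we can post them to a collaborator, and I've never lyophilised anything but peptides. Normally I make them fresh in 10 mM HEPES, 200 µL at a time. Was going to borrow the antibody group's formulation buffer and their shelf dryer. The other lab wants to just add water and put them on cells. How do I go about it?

Use your usual HEPES with 10% w/v trehalose or sucrose. Skip the antibody buffer, since any salt, phosphate or surfactant could disturb the complexes. Polysorbate 80, common in these buffers, can stop polyplexes entering cells even when their size looks normal.

Make polyplexes at double strength, mix equally with RNase-free 20% sugar in HEPES, and fill 200 µL per glass vial. Freeze at minus 45°C for two hours, dry at minus 35°C and 0.1 mbar for about 24 hours, then ramp slowly to 20°C for six hours. Stopper under nitrogen and post with desiccant.

Your collaborators should add 200 µL RNase-free water, swirl, wait 15 minutes and dilute about tenfold into medium.

First compare one vial with fresh complexes for size and knockdown. If the cake collapses, dry colder and longer. If particles grow despite a good cake, lower the polyplex concentration.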